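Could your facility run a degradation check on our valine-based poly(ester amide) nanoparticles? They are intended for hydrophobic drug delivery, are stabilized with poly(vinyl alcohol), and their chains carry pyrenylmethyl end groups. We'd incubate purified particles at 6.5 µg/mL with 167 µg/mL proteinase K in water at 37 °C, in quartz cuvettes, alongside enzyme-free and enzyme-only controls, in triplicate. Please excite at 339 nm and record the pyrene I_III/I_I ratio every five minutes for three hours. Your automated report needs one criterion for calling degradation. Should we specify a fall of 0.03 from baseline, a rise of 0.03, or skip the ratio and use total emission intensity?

A fall in I_III/I_I would be the usual expectation if pyrene left a hydrophobic particle and ended up in water. Your cuvette, though, contains about 26 times more enzyme than polymer by mass. Proteinase K at 167 µg/mL is roughly 6 µM, while chains of, say, 5 to 10 kDa with one label each give about 1 µM pyrene. The enzyme is therefore a substantial possible destination for released, still hydrophobic fragments. A dissociation constant of 10 µM would put about a third of them on protein, although weak binding would leave nearly all free.

The starting environment is not especially nonpolar either, since it is full of esters and amides and may be hydrated. Fragments associated with protein, residual poly(vinyl alcohol) or each other could report either higher or lower polarity. Substituted pyrene also has a much weaker vibronic response than free pyrene, so 0.03 could be much of the available range. And there is ample enzyme to coat intact particles, which might shift the signal without cleavage.

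Total intensity does not escape this. Within the particles, pyrene could be near 0.1 M, so breakup may relieve self-quenching and excimer formation while exposing it to oxygen, with opposing effects on monomer brightness. Direct enzyme fluorescence is a small concern at 339 nm, and your blank covers it, just as the enzyme-free sample covers spontaneous drift. Neither shows what degraded material looks like in the presence of enzyme.

I would hold the automated criterion until we have one reference comparison at your exact concentrations. Record the spectrum immediately after adding enzyme and again after an overnight digestion, with chain cleavage confirmed by chromatography on a larger parallel sample. If the ratio moves well beyond 0.03 and the enzyme-free drift, we will specify 0.03 in that observed direction, measured from the post-addition baseline. If confirmed cleavage barely moves it, we should follow degradation by chromatography instead.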